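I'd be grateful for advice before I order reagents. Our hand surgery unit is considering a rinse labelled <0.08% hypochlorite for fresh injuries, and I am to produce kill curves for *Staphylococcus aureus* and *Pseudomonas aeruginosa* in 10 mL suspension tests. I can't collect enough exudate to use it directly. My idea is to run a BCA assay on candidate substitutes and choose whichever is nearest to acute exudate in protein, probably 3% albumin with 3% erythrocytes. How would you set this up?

I would put the bacteria in peptone broth and add only low albumin. Matching protein does not ensure matching killing with this rinse. Your proposed mixture does resemble acute exudate in protein content, yet it allows less killing than exudate when each is diluted tenfold in the test. The standard alternative, a 0.3% albumin stock alone, allows roughly 3–5 log10 too much. Broth plus low albumin is much nearer on average.

First, dissolve 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, bring the pH to 7.2 and sterilize. Don't adjust the strength by BCA. That assay greatly underreads peptone, so it would lead you to add too much.

Second, make up each test suspension in that broth in place of the standard diluent. This is the change that matters most.

Third, mix 1 mL of suspension with 1 mL of bovine serum albumin at 3 g/L and leave it for two minutes at room temperature. Don't substitute your albumin and erythrocyte stock here, because combining it with broth abolishes killing by this rinse.

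Fourth, add 8 mL of rinse and start the clock. The tube now holds 2 g/L peptone and 0.3 g/L albumin.

Finally, withdraw samples into neutralizer at 1, 5 and 15 minutes, count the survivors, and plot log10 reduction against time for each species. Expect the rinse to kill, though more slowly than it would with low albumin alone.

Tell the surgeons that the curves approximate activity in diluted acute exudate, and that the match isn't established for undiluted exudate or bleeding wounds. For this experiment, order the two peptones and the albumin, and leave the erythrocytes off the list.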